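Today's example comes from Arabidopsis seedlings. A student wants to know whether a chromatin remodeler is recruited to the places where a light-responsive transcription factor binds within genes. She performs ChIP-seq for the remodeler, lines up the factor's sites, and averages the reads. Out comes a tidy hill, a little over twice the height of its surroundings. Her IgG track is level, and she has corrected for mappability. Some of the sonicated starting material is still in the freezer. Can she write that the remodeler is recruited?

She cannot yet, because that hill may have existed before she added the antibody. Some sites yield extra DNA, probably because open chromatin breaks and is recovered more easily. That alone can double or triple an average. Mappability correction leaves this bias intact, IgG may have too few reads to show it, and unbound sites need not share it.

So her most important job is to sequence that frozen material, the input, about as deeply as the ChIP. She should process both identically, deduplicating each replicate before pooling and counting each read once, at its midpoint. Then she pairs every bound site with an unbound position in the same transcript, equally far from a corresponding landmark, such as a splice site.

Summing across sites gives four counts per bin. Call them Ct and Cc for test and control ChIP, and It and Ic for input. She plots all four, widening the bins if input is sparse, and then plots Ct/It and Cc/Ic. Now write this down: R = (Ct/It)/(Cc/Ic). Notice that library sizes cancel.

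She applies Fisher's exact test to [[Ct, It], [Cc, Ic]] in each bin, and likewise compares the center with two flanks of the same combined width. To calibrate, she shuffles test and control labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. If it clearly exceeds 1%, she tightens her threshold. She also checks that a known target stays enriched.

If R is near one, she reports no detectable enrichment beyond input, although a few loci could still be bound. If it is higher, is she finished? No, because an input dip can raise the ratio, and active promoters and heavily transcribed genes can look enriched without the protein. She must inspect the input, then show that enrichment disappears with the same antibody in knockout plants, or confirm binding independently.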